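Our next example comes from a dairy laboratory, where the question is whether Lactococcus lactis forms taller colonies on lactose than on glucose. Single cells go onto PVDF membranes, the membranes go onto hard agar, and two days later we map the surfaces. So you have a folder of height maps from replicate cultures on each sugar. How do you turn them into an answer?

Ask yourselves first whether these cells can go anywhere under their own power. If this were flagellated E. coli, they could, even on a membrane over hard agar. You would get skewed colonies that differed from one to the next, and you would delete fliC before measuring shape. But we are growing Lactococcus lactis, and it doesn't swim. So keep the strain and do the standard analysis. Find each center, average the height at each radius, and see whether the sugars differ by more than replicate variation would explain.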